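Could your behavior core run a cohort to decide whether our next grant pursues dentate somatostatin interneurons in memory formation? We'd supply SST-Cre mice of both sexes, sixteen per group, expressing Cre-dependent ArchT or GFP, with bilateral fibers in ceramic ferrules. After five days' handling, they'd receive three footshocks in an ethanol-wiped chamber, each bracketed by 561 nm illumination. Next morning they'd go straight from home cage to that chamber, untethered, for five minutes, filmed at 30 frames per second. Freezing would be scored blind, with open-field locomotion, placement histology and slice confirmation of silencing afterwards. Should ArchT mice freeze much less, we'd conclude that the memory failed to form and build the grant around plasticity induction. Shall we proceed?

Several possible artifacts are already covered. Heating and visible light should affect GFP mice similarly, and both groups lose the tether at testing. ArchT currents end within a fraction of a second, so direct silencing will not persist overnight. Its pH effects are mainly a concern over minutes of illumination, longer than bracketing a shock should require. The open field should reveal lasting hyperactivity.

The timing matters more for interpretation. Assuming roughly ten to twenty seconds of light per shock, silencing occupies a minute or less of a session lasting several minutes, yet covers every shock. Granule cells can be disinhibited within tens of milliseconds, so the population active during shock may differ from the one representing the chamber with inhibition intact. Plasticity could proceed normally and attach fear to a pattern that the next morning's unlit test never recreates. The mice would freeze little despite having formed a memory. GFP mice experience no such mismatch, and neither histology nor slice recordings would expose it.

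There is also a gap between induction, which takes seconds to minutes, and your only readout, roughly a day later. A memory that formed but failed to stabilize over the following hours would give the same result. Restricting light to training does not exclude this, because activity during learning also sets consolidation in motion.

I would proceed with two additions. After the untethered test, retest both groups tethered, with counterbalanced light-on and light-off periods in the training chamber and a neutral one. Also test a separate set about an hour after training. Context-specific recovery under light would favor a retrieval problem, though labs differ on whether such recovery occurs. Normal early freezing would favor failed stabilization. An early deficit without recovery would support induction, though not prove it. I can't say which is likeliest, but I'm confident that the single test risks directing the grant at the wrong process.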